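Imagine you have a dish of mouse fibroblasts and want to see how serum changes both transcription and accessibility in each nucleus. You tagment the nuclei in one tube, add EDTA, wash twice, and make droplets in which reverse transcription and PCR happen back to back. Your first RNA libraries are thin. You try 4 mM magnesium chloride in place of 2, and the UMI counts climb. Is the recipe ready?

Look at the other library before you answer. Its fraction of reads in peaks, or FRiP, has probably slipped. What metal does Tn5 need? Magnesium. EDTA pauses the enzyme, and washing apparently leaves some behind, along with loose adapters. Now you burst the nucleus and feed that enzyme its cofactor. It can cut DNA that was never open in the cell, and those adapters can prime junk. That account is largely inference, but it suggests a remedy.

Give Tn5 something else to bind: one micromolar of double-stranded DNA that your primers cannot amplify. Give the adapters a partner: half a micromolar of complementary oligo, blocked at its 3′ end so polymerase cannot extend it. Those are droplet concentrations, and both go in before encapsulation. Now you can keep four millimolar magnesium, keep your transcripts, and get most of the lost FRiP back.

How would you convince yourself? Split one preparation into low magnesium, high magnesium, and high with decoy, blocker or both. Sequence to equal depth, and always read FRiP and UMIs side by side.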